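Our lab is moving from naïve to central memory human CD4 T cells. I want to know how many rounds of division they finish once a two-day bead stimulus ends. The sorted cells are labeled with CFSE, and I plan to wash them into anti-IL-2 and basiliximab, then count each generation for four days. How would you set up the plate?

Late division estimates need surviving cells, and IL-2 deprivation kills activated T cells. In naïve cells, adding 31.6 U/mL IL-2 to 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab improves survival without prolonging division, despite exceeding neutralizing capacity.

That is unvalidated for memory cells, so pilot the mixture beside blockers alone and plain medium. Divide each generation's live count by 2^i, where i is its generation number. Adopt the supplement if these corrected counts sum higher late on, while their mean generation and Myc decline match adequately populated blocker-only wells. If division increases, use less IL-2.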